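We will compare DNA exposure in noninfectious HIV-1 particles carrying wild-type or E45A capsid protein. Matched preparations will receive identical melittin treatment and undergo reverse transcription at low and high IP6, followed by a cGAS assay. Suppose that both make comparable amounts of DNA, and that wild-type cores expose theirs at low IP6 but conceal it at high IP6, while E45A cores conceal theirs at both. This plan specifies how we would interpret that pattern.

Apparent independence from IP6 calls for caution when light permeabilization, below about 2.5 µg/mL melittin, could be weakening the requirement throughout an assay. In the supposed pattern, however, identically treated wild-type cores respond to IP6. The shared treatment therefore leaves the requirement visible, and comparable DNA amounts exclude failed synthesis as the reason for the mutant's low signal.

We will compare cGAS activity between the two capsids at each IP6 level without an additional melittin titration. We will interpret continued concealment by E45A at low IP6 as greater capsid stability.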